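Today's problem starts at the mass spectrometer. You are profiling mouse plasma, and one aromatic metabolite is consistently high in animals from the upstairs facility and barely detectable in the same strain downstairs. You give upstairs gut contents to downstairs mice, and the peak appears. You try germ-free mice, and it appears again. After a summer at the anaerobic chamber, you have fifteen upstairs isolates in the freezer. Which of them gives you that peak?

Most of you would put each isolate into downstairs or germ-free mice. But suppose your organism performs the last reaction in a pathway, and a neighbor makes its substrate. Whole gut contents brought that neighbor along. Now you send the organism in alone. Germ-free mice have no neighbors to offer, and downstairs mice may have the wrong ones. You see a flat trace and throw away the right answer.

So where do we know the neighbors live? They live upstairs. Take upstairs mice, erase the peak with an antibiotic, and ask which isolate brings it back. That is the decision I want you to remember.

First you audition drugs, perhaps beginning with two weeks of vancomycin, 0.25 g/L in the water. Sequence the feces, because you want your candidates depleted and some community left. Kill the neighbors and you have recreated your problem. Then take the drug away and make sure that the peak stays down for the length of your experiment.

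Now, with the drug stopped, gavage one isolate per group, daily, for eight days. Every day you spin down 10 mL of a 48-hour anaerobic culture, take it up in 1 mL of saline, and give each mouse 200 µL. Then run your assay.

Your controls live upstairs too. Untreated mice on saline show the full peak, and treated mice on saline show the floor. Another treated group gets an unrelated commensal, in case anything would work, and another gets all fifteen, in case nothing you cultured does.

Compare each isolate with the floor. Isolate minus floor, divided by untreated minus floor, is your fraction restored. Sequence again to see whether the old community is returning, and don't assume that close relatives will score alike.

Afterward, take your winners to downstairs and germ-free mice. If they fail, they are still hits, apparently ones that depend on context. The evidence behind the neighbor explanation is slim, so check whether they simply failed to colonize.

And if no drug keeps the peak down? Then use pools and leave-one-out mixtures downstairs, and draw no conclusion from a lone isolate's failure.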